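In growth-rescue assays with uptake-deficient trk1Δ trk2Δ yeast, full-length hERG supports growth at 5 and 10 mM KCl, where empty-vector cells barely grow, if at all. Neither grows below 2 mM. Selecting at 1 mM or less, as you might for an efficient uptake protein, therefore makes unmutated hERG look inactive. This rests on limited evidence from one strain, and results differ between labs, so check it in your own strain and medium.

Why rescue by hERG needs so much potassium is unsettled. The knockout yeast's strongly negative membrane potential is one possible explanation, and low surface expression is another. Nor does growth alone prove that potassium passes through hERG, since an overexpressed membrane protein might increase uptake by other routes.

Before scoring any variants, titrate unmutated hERG and empty vector side by side, in replicate.

1. Pregrow cells with 100 mM KCl, then wash them thoroughly in pure water to remove residual potassium.
2. Inoculate at an OD450 of 0.05 into inducing medium buffered to pH 6.0. A workable series is 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM KCl. Follow growth at room temperature for four to five days.
3. Check that both cultures grow at about the same rate at 100 mM. This controls for general health and cannot show rescue.
4. Look for the largest reproducible difference in growth rate while empty vector stays flat. Try more potassium if neither grows, and less if both do. Both 5 and 10 mM are working values, and neither is an established optimum.
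5. At the chosen concentration, confirm that a nonconducting hERG mutant fails to rescue. Use one that is expressed and reaches the cell surface about as well as unmutated hERG.

Yeast with intact transporters cannot validate your choice, because it grows even on the trace potassium that contaminates the medium.

These concentrations apply to codon-optimised, C-terminally tagged hERG on a high-copy vector, in liquid culture. They aren't established for other channels, or for other conditions such as agar plates or warmer incubation, so titrate again when you change these. Don't count on the assay distinguishing patient variants until you have checked it with alleles of known function.

If unmutated hERG separates reproducibly from both empty vector and the nonconducting mutant, score variants against all three at that concentration. If it never does, check expression and use another functional assay.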